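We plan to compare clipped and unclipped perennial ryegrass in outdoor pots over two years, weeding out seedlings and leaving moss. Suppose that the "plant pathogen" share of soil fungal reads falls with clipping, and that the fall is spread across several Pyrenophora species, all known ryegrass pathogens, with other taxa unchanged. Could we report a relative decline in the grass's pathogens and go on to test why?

A pooled category can mislead when members you don't care about are responsible for its movement. In long-running pots, a "plant pathogen" effect can come mostly from one fungus that probably lives on moss, even after weeding and even if unplanted pots lack it. That is why hosts are checked, and dominant taxa set aside, before anyone proposes a mechanism.

But this requires the responding fungi to belong to another plant. In your supposed result, they are known pathogens of the grass you are growing, and nothing else shifts. The host question is already answered.

So yes, report that clipping lowered the relative abundance of ryegrass pathogens. Keep the Pyrenophora species in the model, and go ahead with testing explanations such as induced defences or reduced tissue supply.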